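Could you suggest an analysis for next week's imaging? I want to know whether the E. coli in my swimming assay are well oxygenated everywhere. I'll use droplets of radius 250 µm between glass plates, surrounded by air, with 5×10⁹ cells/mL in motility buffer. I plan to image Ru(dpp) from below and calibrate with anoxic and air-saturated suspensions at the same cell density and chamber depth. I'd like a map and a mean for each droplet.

You can use the ordinary conversion across the whole droplet. Intensity maps go wrong when a droplet is large and dense enough to exhaust its oxygen, leaving a packed centre of non-swimming cells that looks dim and so reads as oxygenated. What settles your case is the radius compared with the distance oxygen penetrates.

That distance is L = √(D·c_sat/(k·n)). Use 2×10⁻⁵ cm²/s for the diffusivity D, 1.5×10¹⁷ molecules/mL for the saturation concentration c_sat, and 4×10⁴ molecules per cell per second for the uptake k in buffer. Your density n gives about 1.2 mm. Your radius is only a fifth of that, so the cells will stay motile and nearly uniform, and no core will form.

Here is how I would run it.

1. Choose one exposure, illumination level and temperature for the session. Subtract the background and correct all images for uneven illumination.

2. Image your matching standards to get I₀ without oxygen and I_air at air saturation. Image both freshly mixed, so that the anoxic cells are still suspended and the aerated sample has not used up its oxygen.

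3. Image each droplet with short exposures to limit bleaching. Keep the surrounding air humid, since evaporation would concentrate the dye in such a small volume.

4. Convert each pixel's intensity I using c/c_sat = (I₀/I − 1)/(I₀/I_air − 1). Your standards already include the optical effect of evenly suspended cells at this density.

5. Average the converted pixels for the mean, and plot oxygen against radius. Expect an almost flat profile close to air saturation, with any central dip small enough to be hard to see.

Go ahead with your planned calibration, and report the map and mean from every pixel in each droplet.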